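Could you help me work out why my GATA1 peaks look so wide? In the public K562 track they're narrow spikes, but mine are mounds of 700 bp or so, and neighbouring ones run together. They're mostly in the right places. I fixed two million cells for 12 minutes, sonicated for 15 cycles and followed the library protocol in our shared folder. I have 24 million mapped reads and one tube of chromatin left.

Your fragments are most likely too long. Peak width follows fragment length, so under-sheared chromatin gives mounds in the right places. Your fixation and read depth sound reasonable.

1. Check the shearing first. Look at the library trace, subtracting about 120 bp for adapters, or at insert sizes if you have paired reads. Then take a small aliquot of your remaining chromatin, treat it with RNase and proteinase K, reverse the crosslinks, purify it and run it out. You want mostly 150 to 300 bp.
2. If the chromatin is short but the library is long, check the shared protocol's size selection. Bead ratios intended for longer inserts can discard the fragments you want. Also see whether it uses on-bead Tn5 tagmentation (ChIPmentation), which can favour longer fragments and broaden peaks. If so, make the next library by ligating adapters to the purified ChIP DNA.
3. If both are short, suspect the processing. Excessive read extension, smoothing or broad peak calling can all widen peaks. Run the public reads and yours through the same pipeline, with 10 bp bins and narrow peak calling.

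If the chromatin is long, sonicate a small portion for another 5, 10 and 15 cycles, keeping it cold and matching the volume you'll use for the rest. Choose the fewest cycles that reach the target, since overdoing it can cost you signal, and then repeat the IP.

Your current data should still identify bound regions, and the MACS2 call-summits option can separate some merged neighbours.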